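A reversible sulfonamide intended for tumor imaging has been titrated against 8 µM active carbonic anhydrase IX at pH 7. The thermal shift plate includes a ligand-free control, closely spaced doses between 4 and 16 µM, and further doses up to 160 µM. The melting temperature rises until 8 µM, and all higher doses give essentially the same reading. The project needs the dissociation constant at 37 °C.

Begin by counting ligand at the melting midpoint. If Ku is the unfolding constant and Pt is total protein, half-unfolding requires bound ligand of (Pt/2)(1 − 1/Ku) and free ligand of Kd(Ku − 1). Setting their sum to the dose Lt gives:

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

For large shifts, this approaches (Lt − Pt/2)/Ku. An unchanged Tm means unchanged Ku, so 160 µM implies a Kd about forty times that from 8 µM. One equilibrium constant cannot describe both, and fitting everything understates affinity. Slow dissociation is the suspected cause.

**Solve using only the first saturated dose, 8 µM.** Use molar units, kelvin, the control midpoint T₀, and fixed unfolding parameters ΔHu and ΔCp:

ln Ku = −{ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]}/(RTm)

With binding enthalpy ΔHb, multiply Kd(Tm) by exp[(ΔHb/R)(1/310.15 − 1/Tm)] to reach 37 °C.

Evidence for this anchoring is limited, so repeat at pH 5, where binding weakens, with matching unfolding parameters. Divide each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs belongs to the sulfonamide and pKz to zinc-bound water. Intrinsic values within about twofold support the estimate.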